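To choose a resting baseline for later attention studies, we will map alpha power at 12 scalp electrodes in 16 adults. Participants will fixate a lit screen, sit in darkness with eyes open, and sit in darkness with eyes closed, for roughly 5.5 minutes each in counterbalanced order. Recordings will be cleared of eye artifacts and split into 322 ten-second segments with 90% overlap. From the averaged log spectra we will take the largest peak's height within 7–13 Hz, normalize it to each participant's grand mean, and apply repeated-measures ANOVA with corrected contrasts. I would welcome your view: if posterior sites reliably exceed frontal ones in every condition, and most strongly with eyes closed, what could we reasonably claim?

The measure is the height of one spectral maximum, so it is worth asking whether noise or peak shape could produce this pattern. Choosing the largest value does bias it upward. The 322 overlapping segments amount to several dozen independent estimates, leaving roughly 0.7 dB of noise per frequency bin and a selection bias of about 1 dB. That bias is greatest where the spectrum is flat and many bins compete, as at frontal sites with weak alpha. It therefore tends to shrink a posterior advantage, which is typically several decibels.

A sharper rhythm also gives a taller peak for the same total power. However, neighbouring scalp regions share much of the same rhythm, and posterior peaks would have to be about half as wide to gain 3 dB by shape alone. Peak height is a reasonable index for contrasts of this size. Normalising to one grand mean per participant preserves the pattern, and counterbalancing protects against order effects.

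You could reasonably claim that resting peak alpha power is posteriorly dominant in all three conditions and that, given a significant condition-by-site interaction and the corresponding corrected contrasts, eye closure strengthens this dominance. That fits the familiar occipitoparietal rhythm growing as visual engagement falls. The baselines thus share a broad scalp distribution but are not interchangeable. Use lit-screen fixation for attention tasks performed on a screen, and eyes-closed rest when you want the clearest posterior alpha peak.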